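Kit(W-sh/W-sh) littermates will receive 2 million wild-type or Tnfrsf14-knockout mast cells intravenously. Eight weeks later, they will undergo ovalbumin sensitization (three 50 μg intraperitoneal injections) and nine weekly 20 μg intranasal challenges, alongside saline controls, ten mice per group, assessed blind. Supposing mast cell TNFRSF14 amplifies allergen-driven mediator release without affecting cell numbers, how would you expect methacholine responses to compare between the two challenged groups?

The comparison rests on two groups of littermates that differ in the genotype of their transferred mast cells. Repeated ovalbumin challenge without alum makes airway responses substantially dependent on mast cells, and eight weeks is a reasonable interval for lung engraftment. With equal cell numbers, greater mediator release should produce more airway inflammation and stronger bronchoconstriction.

One might wonder about the host, since the W-sh mutation also causes abnormalities such as neutrophilia and splenic myeloid expansion. These matter when deficient mice are compared with normal mice, but here both groups carry them. To erase or reverse the difference, they would have to override the mast cell contribution or act differently according to donor genotype, and nothing in the design suggests either.

Challenged mice given wild-type mast cells should therefore show greater methacholine responsiveness, with a steeper rise in airway resistance across doses. Those given knockout cells should respond less, although probably still more than saline controls, because IgE-dependent activation and other allergic pathways remain intact.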